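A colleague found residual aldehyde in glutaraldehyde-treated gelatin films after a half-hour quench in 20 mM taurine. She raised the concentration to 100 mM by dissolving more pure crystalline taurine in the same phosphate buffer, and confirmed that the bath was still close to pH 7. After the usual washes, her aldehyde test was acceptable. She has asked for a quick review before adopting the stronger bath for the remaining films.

Her change is sound. Increasing a quencher can backfire when it is an amine hydrochloride, because the accompanying salt can slow the reaction with glutaraldehyde. Crystalline taurine, however, is a zwitterion with no counterion, so raising its concentration near neutral pH adds no chloride and very little ionic strength. The ordinary reading holds: more amine captured more aldehyde in the time allowed. A control with matching NaCl would have nothing to match. She should adopt 100 mM and keep her usual washes and aldehyde test.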